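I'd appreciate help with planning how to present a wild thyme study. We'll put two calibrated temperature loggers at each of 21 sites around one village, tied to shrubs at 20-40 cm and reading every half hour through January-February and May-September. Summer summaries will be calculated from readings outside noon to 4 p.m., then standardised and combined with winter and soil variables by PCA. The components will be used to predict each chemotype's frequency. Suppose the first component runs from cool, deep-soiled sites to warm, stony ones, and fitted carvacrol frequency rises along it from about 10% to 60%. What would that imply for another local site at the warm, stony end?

If the prediction failed despite well-calibrated loggers, one place to look would be the discarded afternoon readings, since calibration cannot show whether the remaining hours rank sites correctly. To matter, the omission would have to reorder sites substantially. That is unlikely, because twenty hours of each day remain, and stony, exposed ground that is hot in the afternoon is generally also warm in late morning and evening. Standardisation removes any shared downward shift, and soil and winter variables also anchor the component. The exclusion even helps by limiting direct solar heating of the loggers.

A second possibility is that neighbouring sites share chemotypes through dispersal, making the gradient look more predictive than it is. This would add uncertainty, but it is unlikely to erase a 50-point trend for a new site within the same landscape, especially as phenolic chemotypes are generally associated with warm, dry ground.

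Another local site at the warm, stony end, measured and scored in the same way, would therefore be expected to have roughly 60% carvacrol plants, assuming unremarkable scores on the other components. This should be presented with a prediction interval, as an association with the combined temperature and soil gradient rather than an effect of temperature alone.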